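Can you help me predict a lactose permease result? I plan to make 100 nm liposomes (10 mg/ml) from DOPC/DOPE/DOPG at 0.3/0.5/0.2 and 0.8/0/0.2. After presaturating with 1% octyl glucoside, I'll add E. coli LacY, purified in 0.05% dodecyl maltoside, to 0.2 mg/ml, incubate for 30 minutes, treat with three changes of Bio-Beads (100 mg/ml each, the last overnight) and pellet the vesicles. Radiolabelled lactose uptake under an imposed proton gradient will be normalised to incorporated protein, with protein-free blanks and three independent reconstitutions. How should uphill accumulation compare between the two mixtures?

Your method relies on the lipids resealing into tight vesicles as detergent leaves, as the E. coli lipids traditionally used for LacY do. Both of your mixtures should manage that. They are fluid, and the DOPC and DOPG will hold 50% DOPE in a bilayer.

Residual detergent could make them leak protons unequally, but you have about 10 mg/ml octyl glucoside against a total bead capacity of roughly 30 mg/ml, with only a little dodecyl maltoside. Three changes, an overnight incubation and pelleting should leave too little to dominate the comparison.

What your second mixture lacks is PE, which supports the LacY conformation and proton coupling needed for uphill transport. Some PCs with a saturated chain can substitute, but dioleoyl PC does so poorly. DOPG is constant, so surface charge is similar, and your normalisation covers differences in incorporation.

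You should see clearly greater uphill accumulation in 0.3/0.5/0.2, with the interior alkaline relative to the outside. I would expect 0.8/0/0.2 to accumulate little beyond equilibration, even with plenty of LacY incorporated. That protein may still carry lactose downhill, so a counterflow assay would show whether it has specifically lost energy coupling.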